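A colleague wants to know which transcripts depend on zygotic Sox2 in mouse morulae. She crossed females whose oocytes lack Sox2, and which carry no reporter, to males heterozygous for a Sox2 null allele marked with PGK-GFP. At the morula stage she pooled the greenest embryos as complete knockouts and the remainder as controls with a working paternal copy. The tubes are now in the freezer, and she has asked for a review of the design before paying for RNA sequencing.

Hold the sequencing, because both pools probably contain both genotypes. The design assumes that PGK is active in every carrier morula. However, a knocked-in PGK reporter can stay weak until its host gene is strongly transcribed, which is around the 8-cell stage at Pou5f1 but only in the blastocyst at Sox2. Her greenest morulae may simply have had the most background. About half the controls could be knockouts, so real expression differences would largely vanish.

She should rebuild the collection as follows.

1. Take the provisional reporter onset from strong zygotic transcription of the host gene. Maternal stores and traces of early Sox2 RNA do not count, so plan on blastocysts.

2. Calculate the visible fraction as p = t × d, with t the transmission probability and d the fraction of carriers detectable. With t = 0.5, p should be near zero in morulae and approach one half after onset.

3. If she adds an unlinked reporter, time it separately. The expected fractions are pA(1 − pB) for A alone, pB(1 − pA) for B alone, pA × pB for both and (1 − pA)(1 − pB) for neither.

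4. Measure d by imaging individually cultured embryos beside noncarriers and then genotyping them. Sort at the first stage giving clean separation, probably near embryonic day 4.5. The first faint signal may be too early.

5. Confirm that about half the embryos are green, since a shortfall suggests knockouts among the controls. Immunostain samples of both pools for SOX2.

The pilot matters because the timing rule has only qualitative support from two loci, and fluorophore brightness and maturation could also affect detection. If her question requires morulae, she should prepare single-embryo libraries and establish each genotype molecularly before comparing expression.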